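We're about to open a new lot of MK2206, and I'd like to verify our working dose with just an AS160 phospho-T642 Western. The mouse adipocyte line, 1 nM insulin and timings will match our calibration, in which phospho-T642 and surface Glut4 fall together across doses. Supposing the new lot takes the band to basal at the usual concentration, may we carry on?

A quick blot can point to too much inhibitor when T642 phosphorylation outlasts Glut4 translocation, as it can in cultured mouse adipocytes. Labs see different things, which is why each should compare the two. Your calibration already does that, and they agree under the conditions you'll use.

Run basal, insulin with vehicle, and insulin with each lot. Quantify phospho-T642 over total AS160 within the linear range, and subtract basal. If the new lot removes the insulin response as the old one does, carry on at your usual dose.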